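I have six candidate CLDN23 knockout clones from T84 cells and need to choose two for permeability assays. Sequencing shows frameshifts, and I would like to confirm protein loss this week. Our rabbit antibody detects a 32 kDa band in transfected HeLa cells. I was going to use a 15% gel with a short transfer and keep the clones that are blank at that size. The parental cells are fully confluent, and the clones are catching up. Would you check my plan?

Your parental cells may be blank at 32 kDa too, in which case every clone would pass. Endogenous T84 claudin-23 can run at roughly 130 kDa, probably as an oligomer that resists SDS. The HeLa lane demonstrates antibody recognition without setting the native size.

1. Replace the 15% gel with a 4 to 20% gradient, and use a transfer that recovers 15 to 250 kDa. Probe and image the full membrane.
2. Wait until the clones match the parental cultures in confluence and differentiation. Immature cultures express less claudin-23 and could resemble knockouts.
3. Run parental cells, a non-targeting guide control and all six clones together, prepared identically.
4. Identify claudin-23 as any band present in both controls and lost in independent edited clones. Look near 130 kDa, but inspect every height, because that figure comes from one line and one antibody.
5. Choose two clones that lose both this signal and junctional staining.

Record the observed mass with your lysis, reduction and heating conditions, since their influence on the high band is unknown.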